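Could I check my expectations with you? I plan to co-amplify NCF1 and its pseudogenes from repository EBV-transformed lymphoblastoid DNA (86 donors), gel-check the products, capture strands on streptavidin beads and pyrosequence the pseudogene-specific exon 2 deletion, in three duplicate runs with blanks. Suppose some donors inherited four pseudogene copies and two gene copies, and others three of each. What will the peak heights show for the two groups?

I start by counting templates. Four pseudogene copies and two gene copies make about 67% of the molecules carry the GT deletion, whereas three of each make 50%. An artefact would have to shift the reading by about eight percentage points to reach the boundary between the groups.

Could EBV transformation do that by changing copy number in culture? Losing one pseudogene from a 4:2 line gives 60% deleted copies even if every cell is affected. If only a fifth of the cells are affected, I get about 66%. Mimicking 3:3 would take a larger change or a conversion at this particular locus, in a clone that then dominated the culture. Lymphoblastoid lines generally preserve inherited copy number, so I might see a rare outlier, but hardly a false group.

Next I wonder whether PCR favours one template. Turning 2:1 into 1:1 requires a twofold bias, roughly a 2% advantage per cycle sustained over 35 cycles. With shared primer sites and products differing by just two bases in length, I see little reason for that. When reagents run low, both products plateau together. Likewise, if the beads saturate, they capture both through the same biotin, which limits total signal without changing the proportions. Sampling is minor too, since 10 ng of DNA would supply roughly 9,000 templates, giving about half a percentage point of noise. Pyrosequencing scatter is typically a few points, against a gap of 17.

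I therefore expect the peaks to separate the groups clearly. Comparing peaks specific to each sequence, normalised for the number of bases incorporated, the 4:2 donors will show pseudogene peaks about twice as high as gene peaks, and the 3:3 donors will show roughly equal heights. Those readings are ratios of 2:1 and 1:1, which translate into your copy numbers given six copies in total.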